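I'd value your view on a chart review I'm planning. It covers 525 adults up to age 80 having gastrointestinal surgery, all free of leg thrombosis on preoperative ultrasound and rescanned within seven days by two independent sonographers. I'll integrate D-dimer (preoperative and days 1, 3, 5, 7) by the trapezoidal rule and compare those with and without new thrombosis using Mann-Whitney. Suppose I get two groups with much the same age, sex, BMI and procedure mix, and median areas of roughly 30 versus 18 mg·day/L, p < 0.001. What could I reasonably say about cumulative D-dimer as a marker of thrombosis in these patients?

Let's imagine that our conclusion turned out to be wrong and work backwards. The first suspect is that the thrombosis group was simply older, heavier or having bigger operations. Dividing the areas by seven days gives average concentrations of roughly 4.3 and 2.6 mg/L, a difference of about 1.7-fold. We would need a substantial imbalance to produce that, and age, sex, BMI and procedure mix are much the same. Those factors are therefore an unlikely explanation. Cancer stage or postoperative infection could contribute, but they would mainly affect why the marker is raised and whether it adds independent information.

Next we look at something that neither the baseline scan nor the two sonographers can see, which is when each clot formed. A clot arising on day two contributes to the D-dimer on days three, five and seven, and some samples may even follow the diagnostic scan. This is quite likely, and it would undermine a claim that the area predicts future thrombosis. It does not undermine a marker of thrombosis occurring during that week, because breakdown of the clot is exactly what we would expect such a marker to detect.

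We can therefore reasonably say that cumulative perioperative D-dimer is substantially higher in patients who develop ultrasound-detected leg thrombosis in the first postoperative week, with medians of about 30 versus 18 mg·day/L, and that this is not readily explained by age, sex, BMI or procedure mix. That supports it as a candidate marker associated with early postoperative thrombosis. The Mann-Whitney result does not establish causation, advance prediction or a usable cutoff. To judge clinical value, we would next report the ROC curve and check whether the area outperforms a single postoperative measurement.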